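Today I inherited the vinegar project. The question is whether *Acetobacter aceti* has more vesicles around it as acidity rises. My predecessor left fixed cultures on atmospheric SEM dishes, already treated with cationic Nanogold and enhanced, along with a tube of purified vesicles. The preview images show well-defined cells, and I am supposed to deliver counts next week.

I should counterstain before counting, because gold alone can show cells clearly while leaving vesicles too faint to score, hiding any acidity effect. In the hood, I will take the dishes through the modified NCMIR membrane stain: osmium tetroxide with ferricyanide for 20 minutes, thiocarbohydrazide for 20, osmium again for 30, uranyl acetate overnight at 4 °C, and lead citrate for 2 minutes, washing after each. Its support comes from a different species, so I will image the purified vesicles with and without it before accepting any low number.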